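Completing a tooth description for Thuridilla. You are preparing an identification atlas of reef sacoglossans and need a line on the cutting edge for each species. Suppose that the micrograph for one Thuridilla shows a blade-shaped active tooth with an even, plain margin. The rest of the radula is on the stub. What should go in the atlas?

Likely error: Writing "teeth smooth" extends one edge to the entire animal. In Elysia aowthai, plain and finely denticulate teeth can sit in the same radula, and sparse evidence shows that the denticles can be on an older tooth when the active one seems to have none. The reason is unknown. That finding does not establish the same variation in Thuridilla, so test your specimen.

Check: Return the stub to the scanning electron microscope, since a light microscope may not resolve fine denticles. Capture an overview for recording positions. Compare the active tooth with the descending teeth, even if you expect those to be worn. If they too seem plain, inspect each clean, undamaged margin visible in either limb.

Action: One unmistakably denticulate tooth shows that the animal produces denticles. If smooth teeth accompany it, picture both with their positions, and do not offer this feature alone as a way to tell species apart. If the full search finds none, write "smooth on all edges examined" and specify which. Until then, mark the line as unconfirmed.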